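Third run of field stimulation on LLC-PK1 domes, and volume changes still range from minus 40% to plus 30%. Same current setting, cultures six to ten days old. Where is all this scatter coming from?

Most of it probably comes from the domes themselves. They fill, leak and refill out of step, so before and after volumes can change in either direction without any field. I'd tackle the sources in this order:

- Catch the cycling by imaging every two to five minutes, including an hour of baseline. Compare each dome's filling slope before and during stimulation, and count collapses separately.
- Plot volume change against nearby cell speed. Field-driven migration can deflate MDCK domes that would otherwise swell, and LLC-PK1 may behave similarly. If so, titrate the PI3K inhibitor LY294002 around 25 µM to stall it, and compare domes in stationary regions with drug-treated shams.
- Narrow the culture age, since transport and crowding change between days six and ten. Fix the seeding density, day and time since feeding, and choose similarly sized domes.
- Measure the field with two probe electrodes each run. The same current gives different fields if channel height or conductivity changes, or a seal leaks. Check temperature too.
- Check your measurement by stacking one dome three times in succession. A 10% error in radius gives roughly 20% in volume for a shallow dome.

Before running again, plot your existing data by run, age, starting size and position. Differences between runs point to culture or chamber, while neighbors changing in opposite directions suggest cycling or uneven migration.

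Next time, include a matched sham and treat dishes as your replicates. If the sham scatters just as widely even after these changes, move to filter-grown monolayers in an Ussing chamber.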